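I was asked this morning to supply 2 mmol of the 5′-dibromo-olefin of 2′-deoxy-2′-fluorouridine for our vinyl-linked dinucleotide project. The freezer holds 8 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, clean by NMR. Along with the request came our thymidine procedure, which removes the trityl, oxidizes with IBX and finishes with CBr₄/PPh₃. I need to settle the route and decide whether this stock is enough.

I mustn't take that trityl off yet. With its base unprotected, this uridine can end up mostly as a polar dead end under the thymidine conditions. The uracil may attack the 5′-aldehyde, though that is only a hypothesis. I need a benzoyl on N3, installed while the 5′-hydroxyl is still covered.

I'll use 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine for 3–4 hours at room temperature. After workup, I'll detritylate for an hour with 3% trichloroacetic acid and triethylsilane (3 equivalents) in dichloromethane, wash with bicarbonate and run a column. The imide NH signal must be gone before I continue.

Next comes IBX (2.5 equivalents) in acetonitrile for two hours at 85 °C, behind a shield. I'll chill, filter and dry the aldehyde, drip it into CBr₄ and PPh₃ (2 and 4 equivalents) premixed in ice-cold dichloromethane, and allow two hours at room temperature.

Those two reactions should return about half, and the whole route roughly 35%. I therefore need nearly 6 mmol, which leaves enough for a pilot.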